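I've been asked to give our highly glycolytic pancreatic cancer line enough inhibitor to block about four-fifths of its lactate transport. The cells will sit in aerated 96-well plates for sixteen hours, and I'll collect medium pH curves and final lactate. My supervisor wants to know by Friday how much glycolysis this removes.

I expect very little loss. Such cultures maintain output under partial block, possibly because they tolerate accumulating lactate, which pushes efflux back up. Labs disagree, though, and osteosarcoma output can stay low, so I'll check ours.

Alongside the full output curves, I'll measure permeability by rapid lactate washout with a pH dye, both on dosing and at sixteen hours. I'll also check cell number, tolerance of pH-matched L-lactate and intracellular pH, because acidification slows glycolysis.

I'll report transport and glycolysis separately, proposing export limitation only if they fall proportionately at constant intracellular pH.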